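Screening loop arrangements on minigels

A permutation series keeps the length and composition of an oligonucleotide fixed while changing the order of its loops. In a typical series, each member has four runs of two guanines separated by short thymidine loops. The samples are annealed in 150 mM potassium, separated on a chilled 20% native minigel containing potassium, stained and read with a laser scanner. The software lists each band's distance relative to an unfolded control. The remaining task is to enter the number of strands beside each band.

Distance alone cannot fill that column. Reordering loops can change topology, and a one-stranded chair with anticlockwise lateral loops runs slightly behind unfolded DNA, among the multimers. A scanner measures that overlap precisely without resolving it.

Equilibrate the samples in the cold for about two weeks, then examine each slow member in four ways.

1. Near the loading concentration, heat and cool at 0.2°C per minute, monitoring 295 nm. Hysteresis points to multimers, while coincident curves support a monomer without proving it.
2. Record imino proton NMR. Expect eight monomer peaks, several above 12.0 ppm. Symmetric dimers also give eight, but mostly below 11.7 ppm.
3. Transfer into D2O. Two-tetrad monomers lose their imino signals immediately, whereas multimers keep some overnight.
4. Dilute DNA and potassium tenfold, separately. Monomer peaks gain relative intensity.

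Enter each strand number with its concentration and evidence, since multimers present at 400 µM may be negligible at 8 µM. Few slow chairs have been characterised, so confirm that fold by two-dimensional NMR. Where only a slow band is available, leave the entry unassigned.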